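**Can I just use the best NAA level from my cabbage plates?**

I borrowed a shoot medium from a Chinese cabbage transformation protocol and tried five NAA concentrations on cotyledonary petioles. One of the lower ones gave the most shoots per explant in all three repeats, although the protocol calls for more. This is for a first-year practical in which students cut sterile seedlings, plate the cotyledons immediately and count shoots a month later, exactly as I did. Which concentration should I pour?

**Best answer:** Pour the concentration that won on your plates. Such a pilot can mislead when the real explants will be infected with Agrobacterium, which depresses shoot formation and can raise the NAA optimum. Then you would optimise on inoculated tissue and give the seedlings 50 µM tenoxicam during germination only, as later doses seem not to help. Your students will plate uninfected cotyledons, just as you did, so your pilot matches their conditions. Keep the same cultivar and cytokinin level, and germinate the seed normally.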